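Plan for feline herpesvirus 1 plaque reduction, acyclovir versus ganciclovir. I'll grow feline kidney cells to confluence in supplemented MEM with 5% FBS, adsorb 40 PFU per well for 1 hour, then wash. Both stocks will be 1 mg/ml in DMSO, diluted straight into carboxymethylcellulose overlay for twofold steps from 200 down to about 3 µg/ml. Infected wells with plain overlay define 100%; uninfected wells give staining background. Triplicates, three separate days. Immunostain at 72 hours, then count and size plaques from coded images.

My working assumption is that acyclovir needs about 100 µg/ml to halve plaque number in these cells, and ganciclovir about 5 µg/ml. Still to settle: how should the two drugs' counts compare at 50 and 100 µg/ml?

On the assumed potencies alone, acyclovir would leave roughly 70 to 80% of control plaques at 50 µg/ml and half at 100 µg/ml, while ganciclovir, at ten and twenty times its half-effective concentration, would leave almost none. That prediction requires healthy cells, so the solvent carried in with each dose matters.

A 1 mg/ml stock is diluted only fivefold to reach 200 µg/ml, giving 20% DMSO. The 100 µg/ml wells contain 10%, the 50 µg/ml wells 5%, and the 25 µg/ml wells 2.5%. Cultured cells generally tolerate about 0.5%, and sometimes 1%, for three days. At 5%, substantial toxicity and impaired viral growth are expected, and at 10% the monolayer will probably die or detach. Neither the plain-overlay wells nor the staining background wells would separate this from drug action.

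The distortion is also unequal. Ganciclovir's assumed midpoint falls at about 0.5% DMSO and should be roughly measurable. Acyclovir's lies well inside the toxic range, so its plaques would disappear early, perhaps around 25 to 50 µg/ml, making it seem more potent than it is.

As planned, both drugs will probably give no countable plaques at 100 µg/ml, on ruined monolayers. At 50 µg/ml, ganciclovir should give essentially none and acyclovir few or none, with any survivors small. Those counts cannot compare the drugs. The remedy is to prepare stocks at about 40 mg/ml in DMSO, confirming complete dissolution, so that the top dose carries 0.5%, or to use aqueous stocks of the sodium salts and check the overlay pH. Solvent should be equal in all wells, including the 100% control, with uninfected drug-treated wells checked for viability. Extending ganciclovir down to about 0.4 µg/ml would also bracket its midpoint properly. The expected contrast at 100 µg/ml, about 20 plaques with acyclovir against almost none with ganciclovir, can then be tested.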